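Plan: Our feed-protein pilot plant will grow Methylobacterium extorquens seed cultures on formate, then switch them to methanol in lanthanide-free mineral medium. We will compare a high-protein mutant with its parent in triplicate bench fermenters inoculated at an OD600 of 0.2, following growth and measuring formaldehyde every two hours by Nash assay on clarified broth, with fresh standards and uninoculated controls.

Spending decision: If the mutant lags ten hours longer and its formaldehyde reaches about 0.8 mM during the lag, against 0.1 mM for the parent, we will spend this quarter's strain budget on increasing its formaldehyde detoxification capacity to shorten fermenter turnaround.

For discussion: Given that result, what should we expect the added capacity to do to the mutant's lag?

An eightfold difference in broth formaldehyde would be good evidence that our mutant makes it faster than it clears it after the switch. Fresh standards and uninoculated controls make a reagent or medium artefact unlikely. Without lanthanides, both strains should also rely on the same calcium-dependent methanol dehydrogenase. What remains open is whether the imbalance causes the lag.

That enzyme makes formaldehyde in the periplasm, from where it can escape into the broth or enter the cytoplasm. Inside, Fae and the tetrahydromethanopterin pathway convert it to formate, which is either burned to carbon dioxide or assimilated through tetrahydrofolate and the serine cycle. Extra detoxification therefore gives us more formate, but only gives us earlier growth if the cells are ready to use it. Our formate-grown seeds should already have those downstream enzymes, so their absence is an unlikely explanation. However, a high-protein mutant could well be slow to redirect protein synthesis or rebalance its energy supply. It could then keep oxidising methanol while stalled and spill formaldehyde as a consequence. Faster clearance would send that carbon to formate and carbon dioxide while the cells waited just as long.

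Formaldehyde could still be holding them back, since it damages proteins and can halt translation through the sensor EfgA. Both effects depend on the concentration inside the cells, which is also where the added enzymes would work. Does clarified broth tell us that concentration? A mutant overwhelmed by formaldehyde could overflow into the medium, but one that lets it escape too readily could give the same 0.8 mM while staying normal inside. Extra capacity might shorten the first strain's lag. The second would be losing carbon it needs for growth, and would have no internal excess to remove.

We therefore cannot predict a benefit from this result, and we risk spending the budget on poisoning that isn't happening. We should hold the money and sample cells from both strains every two hours through the switch. We would pellet and lyse them promptly, assay formaldehyde per unit cell volume with a correction for carried-over broth, and plate parallel samples for viable counts. An internal excess over the parent, with falling viability, would justify the engineering. A normal pool in viable cells would send us after carbon loss or slow adaptation instead.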